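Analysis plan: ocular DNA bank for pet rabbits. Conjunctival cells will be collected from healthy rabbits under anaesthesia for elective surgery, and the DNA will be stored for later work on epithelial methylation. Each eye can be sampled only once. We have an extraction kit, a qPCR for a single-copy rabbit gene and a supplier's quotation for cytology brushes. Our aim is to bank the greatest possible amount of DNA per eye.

Our provisional collector will be a small flocked swab. Firm bristles loosen cells, but yield also depends on contact, retention and release, and healthy feline eyes yield several times more DNA to soft swabs than to cervical brushes. Because this may not carry over to rabbits, a pilot will randomly allocate the devices to opposite eyes of uninfected animals without inflammation. After identical extraction and duplicate qPCR, brush-minus-swab Ct differences will undergo a normality check and paired t-test. The swab-to-brush ratio, (1 + efficiency)^(mean difference), with efficiency expressed as a fraction, will decide the purchase.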